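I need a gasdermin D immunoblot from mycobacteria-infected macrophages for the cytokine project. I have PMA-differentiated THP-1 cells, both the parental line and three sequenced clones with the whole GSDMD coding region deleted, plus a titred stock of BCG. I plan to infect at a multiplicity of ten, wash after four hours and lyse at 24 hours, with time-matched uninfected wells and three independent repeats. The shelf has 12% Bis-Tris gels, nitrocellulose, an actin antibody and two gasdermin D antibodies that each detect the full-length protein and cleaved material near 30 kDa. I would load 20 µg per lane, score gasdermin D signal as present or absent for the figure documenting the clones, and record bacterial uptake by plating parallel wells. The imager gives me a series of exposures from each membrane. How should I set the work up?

The figure only has to show gasdermin D in the parental line and its absence from the clones. BCG lacks ESX-1 and may trigger little cleavage, so the 30 kDa band could well be faint or missing. That would matter if I were measuring activation, but PMA-differentiated THP-1 cells should contain plenty of full-length protein near 53 kDa, and either form counts as present. Losing dying cells or released fragments with the medium is unlikely to erase that signal, and the uninfected wells give me a comparison that does not depend on infection.

A truncated protein escaping both antibodies is not a credible worry, because the whole coding region is deleted and the clones are sequenced. Cross-reaction is more plausible, particularly with bacterial material in the lysate, but the uninfected lanes and second antibody should let me recognise it. A band at the right size with both antibodies in a clone would instead make me suspect spillover or contaminating parental cells. Differences in uptake could matter for the cytokine work, and the plating will record them, but they cannot explain the loss of a constitutive protein.

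For an empty lane to mean anything, it must contain transferred protein and be imaged long enough for a real band to appear. Actin and the parental lanes establish both. A 12% gel and nitrocellulose suit these sizes, 20 µg should be ample, and saturating the parental band in a long exposure does not compromise a yes-or-no score. I am fairly confident that nothing essential is left unchecked.

I will go ahead as planned, running the four lines, infected and uninfected, as eight lanes on one gel per antibody for each repeat. I will score across the exposure series and show one in which the parental band is strong, with actin beneath it. The legend will say that gasdermin D is undetectable in the clones, without making a claim about BCG-induced cleavage.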